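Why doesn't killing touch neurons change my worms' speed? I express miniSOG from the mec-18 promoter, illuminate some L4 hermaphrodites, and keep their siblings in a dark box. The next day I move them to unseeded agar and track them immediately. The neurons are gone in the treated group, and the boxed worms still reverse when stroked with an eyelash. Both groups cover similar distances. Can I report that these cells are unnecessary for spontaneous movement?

The usual first move is to track more siblings, but that only sharpens an estimate of what illumination adds. Expression of miniSOG alone can slow worms, leaving little for ablation to remove. Your eyelash test cannot exclude this, because animals that crawl poorly may still respond to most touches.

Change the assay first. Lethargy from lost touch function is much weaker off food, so put hermaphrodites on seeded plates, protect them from vibration, stray light and temperature shifts, wait 30 minutes, and film for 15.

Then add the essential control, which is transgene-free worms of the same background. Split them between light and darkness too, and run a mec-4 loss-of-function mutant as a slow reference.

Compare the two boxed groups before anything else, using confidence intervals that allow for plate and day. Reports of impairment in darkness are mixed, so this is how you learn about your strain. Slow boxed carriers make your null inconclusive and call for a lower-expression or independent line. You can report the null if both carrier groups keep pace with noncarriers and the mutant falls behind.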